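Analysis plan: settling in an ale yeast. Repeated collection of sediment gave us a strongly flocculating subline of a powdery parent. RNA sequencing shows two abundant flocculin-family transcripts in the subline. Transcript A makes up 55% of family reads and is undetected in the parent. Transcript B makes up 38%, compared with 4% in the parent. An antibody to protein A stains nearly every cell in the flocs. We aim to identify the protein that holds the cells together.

We will test A and B for function in parallel. If cells display both, collecting sediment enriches the adhesin and any passenger equally well. A could therefore be unique to the subline, coat every cell and contribute nothing. B's low parental level does not exclude it.

We will produce both N-terminal binding domains in the first round and measure their binding to parent cells by flow cytometry, in calcium-containing buffer with binding and non-binding controls. We will raise IgG against each and titrate floc disruption alongside irrelevant IgG, using Fab fragments if whole antibodies agglutinate cells.

Both lines will be stained with both antibodies. For stained fractions p and q, at least p + q − 1 of cells react with both. Co-display is only a possibility here, so cross-adsorption and two-color staining will distinguish it from cross-reactivity.

We will name the adhesin when staining, binding and disruption agree. A properly folded candidate that fails both functional assays will be considered a likely passenger. Failed disruption alone will not exclude either protein.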